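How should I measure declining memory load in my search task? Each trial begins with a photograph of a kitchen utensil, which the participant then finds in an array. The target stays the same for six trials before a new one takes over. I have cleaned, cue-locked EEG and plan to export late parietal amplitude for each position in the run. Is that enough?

Best answer: Your cues are photographs, which can put a frontocentral negative slow wave in the late positive component (LPC) window. It shrinks with repetition, so voltage rises, and an LPC reading would wrongly suggest growing load. Parietal sites alone may miss it.

Using averaged mastoids, collapse across repetitions, plot Fz, Cz and Pz, and map 475–700 ms. If you find a sustained frontocentral negativity, take that window's signed mean at Cz. Score the N2 (200–250 ms) and N400 (350–450 ms) separately. Evidence for this pattern is limited, so let your map decide the label.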